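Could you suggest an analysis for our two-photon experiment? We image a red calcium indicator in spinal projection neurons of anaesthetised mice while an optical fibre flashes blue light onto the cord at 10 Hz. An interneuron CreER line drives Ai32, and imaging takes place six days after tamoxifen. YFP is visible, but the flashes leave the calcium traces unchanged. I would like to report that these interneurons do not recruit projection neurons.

Your interneurons may never have fired. Opsin probably accumulates for weeks after recombination, so at six days even fluorescent cells may depolarize only slightly. Repeat the imaging at least three weeks after tamoxifen. That interval rests on one driver, so confirm it by recording interneuron spikes under your own fibre. Measure spike probability and jitter at 0.1, 2 and 10 Hz, because some populations fail at 2 Hz even with lifelong expression. Then stimulate at a rate they follow. Flat calcium traces become interpretable only once you know that the light fires the interneurons.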